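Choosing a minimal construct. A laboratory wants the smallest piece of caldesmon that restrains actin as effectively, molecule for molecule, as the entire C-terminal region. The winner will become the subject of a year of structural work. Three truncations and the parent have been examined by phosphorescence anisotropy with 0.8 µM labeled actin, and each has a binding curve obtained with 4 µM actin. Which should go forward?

The customary route is to calculate occupancy from each construct's Kd and Bmax and rank the responses per bound molecule. Its weakness is that these apparent constants may not survive dilution of the actin. A truncation binding half as much as calculated will look half as effective and may be wrongly discarded. Its relatives may meanwhile behave as calculated, so checking the parent alone is insufficient. Replication preserves the bias. Ligand depletion should be corrected, but ignoring it underestimates binding at lower actin, so correction cannot cure an overestimate.

The choice thus rests mainly on the first two steps.

1. Cosediment all four proteins with 0.8 µM actin, reproducing the label, any phalloidin, buffer and temperature of the optical samples. A 250 µl sample supplies as much actin as 50 µl at 4 µM.
2. Span every concentration used optically, and take v, molecules bound per protomer, solely from these pellets. Superimpose the calculated curves to see which constructs were misjudged.
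3. Turn initial and final anisotropies into amplitudes with θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].
4. Fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 belongs to bare actin and n approximates the protomers influenced per molecule. Infer cooperativity only from a clear improvement over a linear fit.
5. Tabulate maximal restriction, θ0 − θsat, beside n. Their product is the effect per molecule at sparse binding.
6. Test for bundles by turbidity and by FRET between separately labeled filaments, with 20 mM MgCl2 as the positive control. Loose bundles can escape FRET.

Advance the smallest nonbundling construct that resembles the parent in both parameters.

Failure of transfer is sparsely documented and unexplained. Twofold is a plausible error and must never be applied as a correction. Wherever step 2 confirms a construct's calculated curve, that curve remains usable.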